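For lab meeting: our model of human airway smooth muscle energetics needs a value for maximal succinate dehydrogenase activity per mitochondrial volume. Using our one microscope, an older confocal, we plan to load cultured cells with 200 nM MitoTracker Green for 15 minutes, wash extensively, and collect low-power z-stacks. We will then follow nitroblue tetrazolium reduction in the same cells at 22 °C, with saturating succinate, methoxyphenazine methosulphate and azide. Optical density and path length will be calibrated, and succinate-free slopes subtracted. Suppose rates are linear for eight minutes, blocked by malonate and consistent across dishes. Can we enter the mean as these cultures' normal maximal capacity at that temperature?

What I would measure is the rate at which formazan darkens the cell, divided by a volume drawn from MitoTracker fluorescence. Other reductants can make formazan, but the succinate-free subtraction and malonate block tie this slope to succinate dehydrogenase. Saturating succinate and eight linear minutes argue against substrate limitation, while the electron carrier and azide make the downstream chain largely irrelevant. The optics are calibrated, and I am only claiming a value at 22 °C. Confocal blur inflates thin mitochondria, so the denominator is an optical volume, an ordinary limitation of this measurement.

That establishes which enzyme makes the signal, but a partly inactivated enzyme population would look just like a smaller, healthy one. Could I have lost activity before starting? Every cell has first been stained and scanned. Low power limits photodamage, but does nothing about the dye's chemistry. MitoTracker Green accumulates in mitochondria far above the 200 nM in the bath, and its chloromethyl groups react with protein thiols, so extensive washing will not remove what has bound. Succinate dehydrogenase is sensitive to thiol modification.

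I do not know whether this loading inhibits it appreciably. If it does, however, the surviving enzyme would still give linear, malonate-sensitive rates, and identically treated dishes would still agree. None of my checks would reveal the loss, and it would pass straight into the model as an underestimate of absolute capacity.

I can test this on the same microscope, because reading formazan needs only transmitted light. Sister cultures should have the same average mitochondrial content, so I can compare rates per cell without measuring their mitochondrial volume.

I will hold off entering the mean as normal capacity until I have compared stained, scanned cells with vehicle-loaded, unscanned sisters. If they agree within the precision the model needs, the value goes in. If the stained cells are slower, I will use the unstained rate over the mean mitochondrial volume from their stained sisters.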